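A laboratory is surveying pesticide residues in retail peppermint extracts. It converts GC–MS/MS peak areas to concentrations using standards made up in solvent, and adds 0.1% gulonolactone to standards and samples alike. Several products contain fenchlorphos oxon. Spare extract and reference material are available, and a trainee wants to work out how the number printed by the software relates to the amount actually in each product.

A peak area depends both on how much analyte survives preparation and on how strongly it responds in the mixture injected.

Let k be the response per unit concentration in solvent, m the factor by which matrix changes it, and p the fraction surviving preparation. At equivalent concentration c, after subtracting unspiked responses:

- A solvent standard gives A = kc.
- A post-cleanup spike gives B = mkc.
- A pre-extraction spike gives C = pmkc.

Hence m = B/A and p = C/B, and the software reports the true level multiplied by R = C/A.

Analysts usually expect m to exceed 1 for oxons, or the protectant to bring it to 1. Yet for fenchlorphos oxon and paraoxon-methyl in herbal extracts, m can be near 0.5, halving the result. Gulonolactone together with matrix may cause this while helping other analytes.

The mechanism is unproven and peppermint may differ, so measure A, B and C in triplicate, with and without protectant. Require R of 70–120% and RSD of at most 20% for each analyte. If m is low, try omitting protectant or calibrating in matrix, then verify with an independent spike. Meanwhile, measured/R is only an estimate.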